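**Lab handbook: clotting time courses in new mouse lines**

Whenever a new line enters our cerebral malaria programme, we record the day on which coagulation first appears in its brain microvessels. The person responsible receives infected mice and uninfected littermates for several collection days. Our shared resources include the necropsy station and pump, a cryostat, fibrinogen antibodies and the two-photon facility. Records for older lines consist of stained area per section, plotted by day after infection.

The customary approach is to heparinise, perfuse and stain. This probably strips out the earliest coagula, which are mobile and fleeting, and can put onset days late. Take the date from living animals instead.

1. Withhold heparin, because it suppresses coagulation.
2. Give green fluorescent fibrinogen (100 µL, 1.5 mg/mL, intravenous) 48 and 24 hours ahead, so aggregates stand out brightly.
3. Give 2% Evans blue (4 mL/kg, intraperitoneal) to outline the plasma.
4. Thin the skull under anaesthesia, irrigating and pausing, because heat injures vessels.
5. **Image before any perfusion.** Acquire stacks at four to six sites and 15–45-minute recordings, since snapshots miss brief events. Include littermates for a baseline.
6. Log moving coagula, fixed occlusions and dark, flowless segments separately for each mouse, as they may represent different stages.
7. Perfuse and stain afterwards. Evidence for washout is thin, and this checks what sections miss.
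8. Enter first coagula and first flush-resistant deposits as separate dates, noting that imaging covers only superficial cortex. If the first session is positive, schedule an earlier one, because onset may precede it.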